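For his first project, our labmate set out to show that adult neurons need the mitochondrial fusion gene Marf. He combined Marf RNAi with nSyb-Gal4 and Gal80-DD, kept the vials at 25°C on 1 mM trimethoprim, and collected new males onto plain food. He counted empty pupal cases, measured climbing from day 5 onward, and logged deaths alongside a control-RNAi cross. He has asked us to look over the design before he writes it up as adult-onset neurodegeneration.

The design does not yet establish adult onset. With rearing at 25°C, nSyb-Gal4 remains partly active even on trimethoprim, so his males may have emerged with damaged neurons. Empty pupal cases show only that they survived development, and a deficit on day 5 could have been there all along.

He should keep the same drug dose but rerun both crosses at 18°C, shifting to plain food at 25°C only at eclosion. Development will take roughly three weeks. Climbing tests should begin on day 1 and continue weekly, with at least five cohorts of 10–15 males per genotype. A normal start followed by decline would support his claim.

He should also score mitochondrial fragmentation in larvae reared at each temperature, with and without trimethoprim, and then in day-1 and older brains. This matters because the regimen has little validation across RNAi lines, and cellular defects can appear without detectable reporter. Immunostaining a reporter on days 1 and 7 is still useful for confirming induction.

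Mild abnormalities may survive both precautions, so his manuscript should not claim that developmental knockdown was eliminated.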